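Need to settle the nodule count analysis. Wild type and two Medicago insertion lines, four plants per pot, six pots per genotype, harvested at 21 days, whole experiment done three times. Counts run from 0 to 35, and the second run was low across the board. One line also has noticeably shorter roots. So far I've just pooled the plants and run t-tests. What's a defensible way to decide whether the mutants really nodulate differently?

I'd fit a negative binomial mixed model, with genotype and run as fixed effects and pot as a random effect. Pooled t-tests treat plants sharing a pot as independent and ignore the differences between runs. Assuming one genotype per pot, your real replication is 18 pots per genotype.

In R, use glmmTMB(nodules ~ genotype + run + (1 | pot), family = nbinom2, data = d), with run as a factor and a unique ID for each of the 54 pots.

- Compare each line with wild type using Dunnett-adjusted contrasts in emmeans, and report ratios with 95% confidence intervals.
- Keep the second run unless you have a documented technical failure. The run term handles a proportional drop across the board.
- Check consistency by adding a genotype by run interaction and looking at the ratios within each run. If one run drives the effect, say so.
- Keep the zeros, excluding only dead or damaged plants by a uniform rule. Check residuals with DHARMa before considering zero inflation.

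Make nodules per plant the primary outcome, then add log root length as a covariate in a second model. If the difference persists, root length alone doesn't explain it. If it disappears, you can't separate a nodulation defect from poor growth. This is safer than nodules per centimetre, which assumes proportionality. If you didn't measure roots, do so in another run, with uninoculated, nitrate-fed plants to see whether the short roots are independent of symbiosis.

A simpler, equally defensible option for this balanced design is to average each pot and run an ANOVA with genotype and run, followed by Dunnett's test, taking square roots if the spread grows with the mean. Choose before seeing the p-values, and plot pot means coloured by run.

Insertion lines often carry many background insertions, so attributing a difference to your gene takes agreement between independent alleles or complementation, ideally with wild-type siblings as controls.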